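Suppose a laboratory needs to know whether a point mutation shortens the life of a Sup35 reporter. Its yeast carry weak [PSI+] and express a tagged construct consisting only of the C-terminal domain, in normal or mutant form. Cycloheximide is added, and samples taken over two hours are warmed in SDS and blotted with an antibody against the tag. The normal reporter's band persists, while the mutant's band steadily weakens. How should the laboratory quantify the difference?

Begin by asking whether the measured protein can join the prion. Full-length Sup35 can, and in weak [PSI+] cells its soluble pool falls after translation stops because aggregates continue to capture it. A disassembly experiment on that protein must use the wild-type decline as its reference and show that inhibiting Hsp104 restores the decline in the mutant.

This reporter contains only the C-terminal domain. It lacks the N-terminal prion domain needed for incorporation into the fibers, and the antibody does not detect the cell's untagged Sup35. Prion capture therefore does not drain the measured pool, and an ordinary decay analysis applies.

1. Grow several independent cultures of each strain to log phase under identical conditions.
2. Add cycloheximide and immediately take the starting sample. Collect further samples at regular intervals, such as every 20 minutes.
3. Harvest equal culture volumes and lyse them promptly with protease inhibitors. Boil them in SDS sample buffer, as usual for measuring total protein.
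4. Blot for the tag, keeping all signals within the linear range. Subtract background and normalize to a stable loading control.
5. Calculate the fraction remaining, F = signal at time t / starting signal, for each culture.
6. Plot ln F against time. If the points follow a straight line, the decay constant k is the negative of the slope, and the half-life is ln 2 / k.
7. Compare the decay constants between reporters, treating each culture as one replicate, and give confidence intervals.

If the normal reporter barely declines, report its half-life as longer than the two-hour observation period instead of extrapolating. Its persistent band means that it is stable over that period. A reliably larger decay constant for the mutant means that the mutation shortens the reporter's life. No guanidine treatment is needed to reach either conclusion.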